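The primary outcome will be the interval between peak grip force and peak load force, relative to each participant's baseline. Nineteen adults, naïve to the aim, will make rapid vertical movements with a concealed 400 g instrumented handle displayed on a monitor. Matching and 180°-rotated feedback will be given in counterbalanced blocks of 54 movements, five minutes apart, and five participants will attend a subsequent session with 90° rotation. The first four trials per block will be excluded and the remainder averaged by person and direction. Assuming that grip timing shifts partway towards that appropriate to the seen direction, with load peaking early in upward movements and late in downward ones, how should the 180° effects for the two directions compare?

Let's define the interval as grip peak time minus load peak time, so positive means grip comes later. Moving upward, load peaks early, during acceleration. The rotated display shows a downward movement, whose load would peak late, so grip is pulled later. Moving downward, load peaks late, during braking, but the display suggests an early peak, so grip is pulled earlier.

Could altered movement timing move the load peak and mislead us? We measure against each movement's actual load peak, and grip normally tracks such changes. Modest speed differences should change the size of the effect without reversing it.

Could adaptation erase it? Dropping four trials and averaging the other fifty might dilute an early response, but erasing it would require almost immediate disregard of the display. Given the assumed partial shift, we would at most expect smaller means.

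We therefore predict opposite signs relative to baseline: a positive change for actual upward movements and a negative change for actual downward ones. Magnitudes should be roughly similar if movement durations and visual weighting are similar, although equality isn't required. For illustration, a 10% shift across a 300 ms gap gives +30 and −30 ms. Averaging separately by direction, as planned, preserves both effects.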